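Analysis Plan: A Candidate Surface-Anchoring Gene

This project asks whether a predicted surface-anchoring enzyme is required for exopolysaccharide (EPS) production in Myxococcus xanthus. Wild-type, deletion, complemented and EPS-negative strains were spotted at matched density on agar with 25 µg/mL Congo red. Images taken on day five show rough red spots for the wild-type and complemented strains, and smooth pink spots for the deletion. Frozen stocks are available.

No EPS conclusion will rest on these images alone. The deletion may weaken the envelope enough for Congo red to restrict growth. Matching inocula does not prevent this, and complementation would reverse either dye sensitivity or EPS loss.

Survival will be measured first, since crowded spots can hide substantial losses. Three tenfold dilution series per strain will be plated on 1.5% agar containing zero or 25 µg/mL dye and incubated for five days at 33°C. Plating efficiency is CFU/mL with dye divided by CFU/mL without it. Fold sensitivity is wild-type efficiency divided by mutant efficiency.

EPS will be scored separately on 0.5% agar with calcofluor white (50 µg/mL) or trypan blue (20 µg/mL). Valid plates require comparable growth and a poorly stained negative control. Any inhibitory stain will be repeated at a lower concentration.

Reduced efficiency with both stains normal will be reported as Congo red sensitivity without a detectable EPS defect. Weak staining with both will indicate reduced EPS, which may accompany sensitivity. These qualitative stains cannot exclude modest changes.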